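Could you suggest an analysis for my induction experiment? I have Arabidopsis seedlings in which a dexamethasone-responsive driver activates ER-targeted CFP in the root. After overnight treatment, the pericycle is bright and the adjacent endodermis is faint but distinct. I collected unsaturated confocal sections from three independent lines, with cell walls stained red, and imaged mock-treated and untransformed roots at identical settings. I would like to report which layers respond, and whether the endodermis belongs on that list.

Include the endodermis if its signal clearly exceeds your controls.

Faint neighbors need extra scrutiny with ER-targeted mCherry, because those constructs can also produce free protein that travels through plasmodesmata. That gives nuclear and cytoplasmic fluorescence beside source cells with ER fluorescence. Your reporter is ER-targeted CFP, which stays in the cells that make it and is a standard choice for defining such boundaries. An ordinary analysis is appropriate.

1. Use the wall stain to outline pericycle and endodermal cells at matched distances from the tip.
2. Measure mean CFP intensity in sections through the middle of each cell, keeping clear of the edge shared with a bright neighbor.
3. Subtract the background for the same layer in untransformed roots.
4. Average the cells within each root, and compare treated with mock-treated roots for each line.

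If both layers rise consistently after treatment, report strong induction in the pericycle and weaker induction in the endodermis. Show the images at two labeled display ranges so that readers can see both.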